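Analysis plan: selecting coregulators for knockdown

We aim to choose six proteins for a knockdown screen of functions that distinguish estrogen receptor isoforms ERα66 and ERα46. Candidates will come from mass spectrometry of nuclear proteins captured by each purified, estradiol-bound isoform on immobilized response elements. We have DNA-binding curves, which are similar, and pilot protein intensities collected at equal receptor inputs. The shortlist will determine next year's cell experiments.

Each intensity arises from both an isoform's ability to recruit a protein and the dose at which it was tested. Excess receptor can depress coactivator capture, even on unsaturated DNA with unbound receptor removed. Because optima can lie several-fold apart, our pilot could nominate shared partners as isoform-selective. We do not know whether these isoforms show such a decline, so ranking will wait for calibration.

With final assay settings fixed, each isoform will undergo complete pulldowns at zero input and at twofold intervals spanning about 0.06 to 4 µg. We will blot SRC-3 as the benchmark and exclude it from the shortlist. Each isoform will be assigned the lowest dose yielding near-maximal SRC-3 above background, with p300 as confirmation. A maximum at a boundary will trigger further doses.

Three independent pulldowns at the assigned doses will supply the ranking data. We will tabulate absolute recovery and (candidate signal − zero-input signal) / receptor remaining after washing, quantified from shared peptides. Candidates will advance only if their preference persists at adjacent doses and is supported by chromatin immunoprecipitation.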